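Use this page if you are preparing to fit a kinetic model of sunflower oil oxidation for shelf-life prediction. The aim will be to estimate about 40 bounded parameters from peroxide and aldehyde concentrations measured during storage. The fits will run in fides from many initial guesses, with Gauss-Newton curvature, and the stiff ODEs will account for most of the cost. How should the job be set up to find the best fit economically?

1. Begin with the two-dimensional subproblem solver, which seeks each step in the span of the gradient and Newton directions. Exact solving seems a costless improvement, yet for poorly identifiable biochemical ODE models in fides with Gauss-Newton, it usually returns fewer successes for the same number of gradient evaluations.
2. Give each parameter a chemically reasonable range, and enable multiple reflections at its limits. In biochemical fits, dropping the bounds reduces efficiency, and allowing only one reflection sometimes does too.
3. Save about 100 initial guesses and run them under each solver with all other options fixed. This check matters because oil oxidation lies outside the biochemical models where the advantage is known, and even there labs reach different results.
4. Count the runs that come within two negative log-likelihood units of the best fit across both sets, so that both face one standard. If very few do, run more guesses.
5. Record each solver's count and its count per gradient evaluation, since gradients drive the cost. Switch if the exact solver is distinctly better, and otherwise finish the project with the two-dimensional one.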